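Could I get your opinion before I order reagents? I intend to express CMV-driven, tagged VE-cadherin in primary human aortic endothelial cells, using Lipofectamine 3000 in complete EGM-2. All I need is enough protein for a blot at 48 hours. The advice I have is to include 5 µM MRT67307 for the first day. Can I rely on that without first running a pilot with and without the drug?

Yes, you can, because the benefit is established for your cells, medium, reagent and promoter. Lipofection alone yields very little protein there, and the inhibitor gives you four to five times as much, provided it stays on after transfection. Exposure that ends before or at the rinse gains nothing.

Add 5 µM just ahead of the complexes. Rinse at 4 hours and **put 5 µM back in the fresh medium**. Wash it away at around 24 hours and harvest at 48. Treat your empty-vector wells identically, and go straight to the real experiment.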